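**Use 5 µg/mL reserpine to test macrolide efflux in *Mycoplasma hyopneumoniae***

In broth cultures of *M. hyopneumoniae*, adding the efflux inhibitor reserpine at the customary 20 µg/mL inhibits growth even without antibiotic. Because minimum inhibitory concentrations (MICs) are read from a growth-dependent color change, that dose could lower the apparent MIC and falsely suggest efflux. At 5 µg/mL, growth is normal. Reserpine itself is the likely cause of the inhibition, although its solvent has not been ruled out.

1. Measure macrolide MICs with and without reserpine at a final concentration of 5 µg/mL, keeping the solvent concentration equal.
2. Include antibiotic-free reserpine, solvent-only and untreated controls for every isolate. Interpret the MICs only if these controls change color together.
3. Divide the MIC without reserpine by the MIC with it. A reproducible drop of at least fourfold conventionally suggests efflux, but does not demonstrate drug transport.
4. Interpret the shift alongside the 23S rRNA domain V sequence, because efflux and a target mutation may occur together.

At this dose, MICs can fall a hundredfold or more in resistant strains with no detected target mutation. Strains with 23S rRNA mutations may show no shift, or drop about fourfold yet remain highly resistant. Whether 5 µg/mL gives the full shift is not established, so an unchanged MIC does not exclude efflux.

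These effects are known for the ATCC 25934 lineage in one medium. For field isolates, other media, other species or a higher dose, check tolerance first.

Grow replicate antibiotic-free cultures at 10⁶ CFU/mL with 5, 10 and 20 µg/mL reserpine, alongside dose-matched solvent controls, untreated culture and sterile medium. Compare color when the untreated culture turns, at about 48 hours. If only reserpine wells lag, reserpine is responsible, so choose the highest dose that causes no lag. If solvent controls also lag, reduce or change the solvent and repeat. If nothing lags, 20 µg/mL is acceptable. Confirm normal growth at your chosen dose with daily colony counts for 96 hours.

The usual 20 µg/mL remains appropriate for an isolate, such as one of *M. hominis*, already shown to grow normally at that dose with the same medium, solvent and inoculum. Routine MICs without reserpine or its solvent need no change. For efflux testing in *M. hyopneumoniae*, use 5 µg/mL unless your tolerance check supports a different dose.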